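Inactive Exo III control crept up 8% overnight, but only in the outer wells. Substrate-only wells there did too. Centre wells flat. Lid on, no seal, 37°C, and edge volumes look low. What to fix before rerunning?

Fix the evaporation by sealing the plate. Low edge volumes and the same rise in substrate-only wells point to drying, and the flat centre wells give you no reason to suspect your inactive Exo III.

For the rerun:

- Use an optically clear adhesive seal, such as qPCR film. Press it down with a roller or paddle, especially around the perimeter, then spin the plate briefly.
- Keep reactions out of the outer ring of a 96-well plate, or the outer two rings of a 384-well plate. Fill those wells with water or buffer.
- Use a larger reaction volume if you can afford it, around 100 µL in a 96-well plate or 40 to 50 µL in a standard 384-well plate, so small losses matter less.
- Prevent condensation, which can also make the signal drift. Set the reader's upper heater 1 to 2°C above the plate temperature if it allows that. For an endpoint, incubate in a humidified box and spin before reading.
- Check the gain with the seal on, since film can change the signal, and spread substrate-only wells across the layout to catch any remaining positional effect.

The next morning, volumes should look even, and substrate-only wells nearest the edge should match those in the centre. If they still creep up and look low, check for lifted corners and switch to a heat seal compatible with your plate. If volumes hold but the traces jump around, look for droplets on the film. Reading from below in a clear-bottom plate largely avoids that problem.

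You can keep the centre-well data from this run, provided the active enzyme controls there behaved normally. Repeat the edge samples rather than subtracting 8%, because evaporation varies between wells and also concentrates the enzyme and salts.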